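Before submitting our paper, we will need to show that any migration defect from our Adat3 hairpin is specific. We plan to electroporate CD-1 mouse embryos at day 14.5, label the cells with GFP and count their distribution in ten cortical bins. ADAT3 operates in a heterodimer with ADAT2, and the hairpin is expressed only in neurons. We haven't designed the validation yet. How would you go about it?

Start from the fact that your target is a subunit. Proteins that live in permanent partnerships are often unstable when produced by themselves, so replacing the missing gene product need not replace the missing activity.

For ADAT3, the obvious add-back leaves neurons stranded, probably because their own ADAT2 cannot keep the new protein soluble. You would then suspect a hairpin that may be entirely specific.

Build the rescue around resistant ADAT3 and ADAT2 together, even though you are silencing only the first. Drive both with the same neuronal promoter. Alongside a non-targeting control, give the hairpin with empty vector, ADAT3 alone, ADAT2 alone and both. Also express ADAT2 and the pair without knockdown. Try about 0.75 µg/µl of ADAT3 plasmid initially, then find your own lowest fully effective dose. Score four days after electroporation, since delays can resolve after birth, and compare every rescue with both knockdown and control. For a specific hairpin, expect only the pair to approach normal, and don't count the failure of ADAT3 alone against it.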